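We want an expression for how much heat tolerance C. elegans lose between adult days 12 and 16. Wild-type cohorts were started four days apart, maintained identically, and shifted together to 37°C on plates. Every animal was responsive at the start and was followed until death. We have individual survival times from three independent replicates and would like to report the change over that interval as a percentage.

Take day 12 as the reference and compare directly. Each cohort's death times yield a median, m, so the change is m(12) − m(16). Dividing by the starting value gives percentage loss = 100 × [1 − m(16)/m(12)].

Such endpoints mislead when they straddle an early peak, as days 1 and 12 can on juglone. Labs differ on that rise, so a day 1 baseline needs checking across ages and stressors. This interval starts on day 12, after those early gains. Calculate the loss for each replicate and report the mean and spread.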